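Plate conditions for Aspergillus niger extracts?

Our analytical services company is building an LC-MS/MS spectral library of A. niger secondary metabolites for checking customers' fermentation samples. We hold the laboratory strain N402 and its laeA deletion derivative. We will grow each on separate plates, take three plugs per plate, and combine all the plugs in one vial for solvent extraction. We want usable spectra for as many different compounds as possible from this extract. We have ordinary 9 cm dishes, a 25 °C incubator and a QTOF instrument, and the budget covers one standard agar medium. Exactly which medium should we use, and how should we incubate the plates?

If a compound is missing from our library, the fungus may never have made it, we may have sampled too early, or its ions may have been too weak for a useful spectrum. The medium mainly governs the first and last of those, so we want one that supports both variety and abundance. Minimal agar would give a cleaner background, but probably fewer strong peaks. Czapek yeast autolysate and yeast extract sucrose are the serious candidates, and the latter's generous sugar and complex nitrogen generally give dense growth and concentrated extracts.

Could the deletion strain undermine that choice? Losing LaeA lowers some pathways and can raise others, which would complicate a comparison between strains. We only want their combined repertoire, though, and N402 supplies what the mutant loses. Growing them separately prevents one from overrunning the other. Pooling dilutes a strain-specific compound about twofold, which should cost us only the most marginal spectra.

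Sugar and yeast extract will contribute ions of their own. Most of the sugar elutes early in reversed-phase chromatography, so it should interfere little with the later metabolites, although medium components could still be mistaken for fungal products. Light can shift sporulation and metabolism, but we have no firm reason to expect a net gain from it, and darkness is reproducible and protects sensitive pigments.

Timing and air matter more predictably. A very young colony has had little time for secondary metabolism, whereas a week-old one offers an aged centre and a growing edge for our three plugs. Sealing the dishes would restrict gas exchange and sporulation.

We will use yeast extract sucrose agar with the standard magnesium, zinc and copper supplements. We will three-point inoculate each strain on its own plates and incubate them unsealed, in darkness, at 25 °C for seven days, then take centre, middle and edge plugs. An uninoculated agar extract will identify background peaks. We are confident of broad coverage, though less sure this medium beats every other.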